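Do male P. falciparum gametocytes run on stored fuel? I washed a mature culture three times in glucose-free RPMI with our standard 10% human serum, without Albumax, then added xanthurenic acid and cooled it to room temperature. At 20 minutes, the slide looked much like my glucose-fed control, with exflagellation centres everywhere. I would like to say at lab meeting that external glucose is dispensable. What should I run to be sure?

Best answer: Most people would first drop the serum, since 10% supplies roughly 500 µM glucose, enough to explain your slide. However, serum-free exflagellation varies widely between experiments even with glucose present, which spoils the comparison. Instead, wash and activate in 0.1% human serum, with and without 2 g/L glucose. That trace keeps the fed cells exflagellating fully while contributing around 5 µM glucose, a twentieth of the half-maximal level. The unfed cells should form no centres. Serum pools may differ, so check both outcomes across at least three cultures.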